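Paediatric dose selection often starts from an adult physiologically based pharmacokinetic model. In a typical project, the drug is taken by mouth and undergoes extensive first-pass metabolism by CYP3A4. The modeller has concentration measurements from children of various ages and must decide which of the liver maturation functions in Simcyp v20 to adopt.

Set intestinal CYP3A4 ontogeny explicitly, and test it as a factor of its own. Cross the Salem and Upreti liver functions with maturing, flat and Upreti gut curves, then favour the combination whose predicted/observed ratios stay near one at all ages. Changing only the liver selection alters two organs, because Salem defaults to a maturing gut and Upreti to a flat one. Where gut extraction is high, an unsuitable intestinal curve can put AUC out by about twofold. Experience with Upreti in both organs is sparse and inconsistent, so validate it for your drug.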